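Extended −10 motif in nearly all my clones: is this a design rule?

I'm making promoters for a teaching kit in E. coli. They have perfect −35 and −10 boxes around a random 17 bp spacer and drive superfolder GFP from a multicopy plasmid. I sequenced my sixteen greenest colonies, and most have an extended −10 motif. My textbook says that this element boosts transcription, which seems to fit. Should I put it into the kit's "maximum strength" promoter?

Accepted answer:

It could be common for the opposite reason. Consensus promoters with ideal spacing can be so hard on cells that most versions never yield a colony, leaving those with something that tones them down. The extended −10 helps weak promoters, but tandem copies alongside consensus boxes can reduce output. Polymerase probably binds too tightly to escape easily, although that explanation has little direct support.

Sequencing your palest colonies won't resolve this, because they may carry it too. You need a baseline from outside your library.

Set up replicate assemblies of your design, a version with 15 bp spacers, and a version with the boxes removed. Transform equal amounts into the same preparation of cells. Now divide your design's colony number by each control's. That estimates the surviving fraction, and a gap that replicate noise can't explain suggests you are losing variants.

Next, read several dozen randomly chosen inserts from each set. The chance frequency is 1/4^k for k positioned bases, so a two-base motif should occur in about one clone in sixteen. If it is equally abundant without boxes, blame synthesis. If it is abundant only in your low-yield library, selection is likely. These counts and frequencies are your main evidence.

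To answer the design question, build a library with the motif fixed and everything else in the spacer random, then compare its fluorescence with the original's. Also repeat the library with reduced translation, carrying over your greenest promoter as a benchmark. If it is overtaken only there, GFP burden mattered. If it isn't, harmful transcription or RNA could still be capping recovery.

Should selection show up, label the part "strongest recovered in this vector," since stronger ones may exist. You could seek them with repression during cloning, a single-copy vector or an unrelated reporter, but those are untested options that must restore near-control yield and composition. This behavior is known from just one setup, so if your controls match, analyze your clones normally.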